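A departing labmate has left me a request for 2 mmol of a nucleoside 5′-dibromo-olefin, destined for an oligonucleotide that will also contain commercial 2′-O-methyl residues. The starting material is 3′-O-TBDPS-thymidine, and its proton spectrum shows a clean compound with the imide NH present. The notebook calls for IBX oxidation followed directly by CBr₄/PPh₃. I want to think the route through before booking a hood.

Whether this sequence tolerates a free imide depends on the nucleoside being oxidized. With 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine, it can give mainly a polar dead end, possibly through reaction of uracil with the aldehyde, and I would benzoylate N3 beforehand. My bottle contains thymidine, which has no 2′-substituent and reacts satisfactorily with its base unprotected. The methylated residues only enter on the synthesizer, so I will follow the notebook.

I will heat the alcohol with 2.5 equivalents of IBX in acetonitrile for two hours, using an 85 °C bath behind a shield. After chilling and filtering, I will coevaporate with dry acetonitrile. Meanwhile, 2 equivalents of CBr₄ and 4 of PPh₃ can stir in dichloromethane at 0 °C for half an hour. The crude aldehyde goes in dropwise and gets two hours at room temperature.

Aqueous workup, precipitation of phosphine oxide in cold ether and a column should finish the job. I will confirm the product by its vinyl doublet and 1:2:1 isotope cluster.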